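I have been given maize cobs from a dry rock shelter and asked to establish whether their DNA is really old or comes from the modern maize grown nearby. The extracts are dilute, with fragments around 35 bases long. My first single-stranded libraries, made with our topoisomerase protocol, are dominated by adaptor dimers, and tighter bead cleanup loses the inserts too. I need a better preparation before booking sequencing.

The usual first move would be to put uracil in the first adaptor and cut the dimers with uracil-DNA glycosylase and APE 1. It feels safe because the maize strand has already been copied. But topoisomerase joins the second adaptor to the original strand, whose own uracils get attacked before the copy is finished. I could lose the 3′ C-to-T rise with no warning from yield, mapping or 5′ damage.

Instead I'll order a short first adaptor with a dSpacer, a stable abasic mimic, at that position near the 5′ end. It must be 5′-phosphorylated and HPLC-purified. After ligation, Taq copying, second adaptor attachment and cleanup, I'll skip both digestion enzymes. The PCR mix gets five minutes at 72°C before denaturation, and its polymerase must tolerate uracil.

My weakest cobs may still give dimers, since digestion works better at tiny inputs, so I'll run dilutions and a blank. Support for all this is slim, so I'll check a shallow run myself. Old maize should show C-to-T climbing toward both ends.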